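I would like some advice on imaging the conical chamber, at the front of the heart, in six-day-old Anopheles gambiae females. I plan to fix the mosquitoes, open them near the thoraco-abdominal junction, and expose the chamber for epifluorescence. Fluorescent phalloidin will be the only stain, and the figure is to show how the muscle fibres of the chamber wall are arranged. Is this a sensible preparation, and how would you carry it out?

Images like these arise when fluorescent phalloidin binds filamentous actin, which is abundant in muscle. Opening the body gives the stain access to the heart and gives you a direct view of its fibres.

Cutting in this region does cause trouble when the job is to count haemocytes labelled with CM-DiI. First-segment counts can fall after dissection, probably because torn flight muscle picks up that dye and obscures nearby cells, so such counts are made on the intact animal. You have no CM-DiI in the specimen and no cell count to lose. Muscle is what you want to see, and your preparation suits that purpose.

1. Anaesthetise the females on ice, fix them with formaldehyde by your normal procedure, and remove the head, legs and wings.

2. In PBS, open the abdomen along the ventral side and lift out the gut and ovaries. Leave the heart attached to the dorsal cuticle.

3. Trim the thorax gradually, keeping enough of the junction to support the chamber. Avoid pulling on the heart, since stretching would distort the fibre arrangement.

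4. Rinse, permeabilise briefly with a mild detergent such as 0.1% Triton X-100 in PBS, and rinse again.

5. Incubate with phalloidin in the dark, at the concentration and for the time its supplier recommends. Wash several times in PBS.

6. Mount the specimen with the heart facing the coverslip, using a spacer if needed to avoid crushing it.

7. Set the exposure on the chamber wall, since any remaining flight muscle will also stain. Photograph several focal planes, and examine several females so that you can tell normal anatomy from a tear.

Go ahead with the dissection you planned, and choose an undamaged chamber for the figure.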